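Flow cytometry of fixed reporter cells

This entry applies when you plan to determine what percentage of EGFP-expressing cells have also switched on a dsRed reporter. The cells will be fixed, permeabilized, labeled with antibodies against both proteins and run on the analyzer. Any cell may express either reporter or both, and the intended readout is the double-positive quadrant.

An event lands in the double-positive quadrant when it carries both stains, whichever proteins it contains. In fixed cortical cultures, one goat anti-EGFP and rabbit anti-RFP combination stains EGFP-only cells red, probably through anti-RFP binding to EGFP. Cells stained for cytometry could suffer the same error.

1. Prepare EGFP-only and dsRed-only cells. Their known identities let you recognize false labeling.
2. Give both the full antibody set. Tubes stained for just one color leave out reagents that your samples will meet.
3. Acquire them with the experimental voltages and compensation, so that the result applies to your gates.
4. Look for red signal in the EGFP-only tube. A clean dsRed-only tube is no substitute, as dsRed cells stay red-only even with the faulty combination.
5. If the EGFP-only cells are red, change the combination and return to step 2. Exchanging only the anti-RFP may leave the problem in place.

Report the quadrant percentage when EGFP-only cells stay outside the red gate and dsRed-only cells are cleanly detected.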